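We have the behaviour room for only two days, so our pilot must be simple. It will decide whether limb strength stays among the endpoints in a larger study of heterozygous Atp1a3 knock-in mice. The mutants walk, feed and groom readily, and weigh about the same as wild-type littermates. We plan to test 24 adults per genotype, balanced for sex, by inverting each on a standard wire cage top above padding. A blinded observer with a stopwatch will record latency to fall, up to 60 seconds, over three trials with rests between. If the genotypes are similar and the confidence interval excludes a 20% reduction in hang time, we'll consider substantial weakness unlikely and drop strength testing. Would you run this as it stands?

Your decision depends on a loss of strength showing up as a shorter time on the stopwatch. Muscle force first has to support the animal, and since the genotypes weigh about the same, a lighter load won't conceal weakness. Rests limit carry-over fatigue, while blinding and sex balance protect the comparison. Poor coordination or a dystonic episode could make an Atp1a3 mutant fall early, but that would lead you to keep strength testing, which is the safer error.

Next, spare strength has to become hang time. A cage top has bars that a mouse can wrap its toes around and hook its limbs over, so holding on with four paws takes well below maximal force. Healthy adults can often stay for minutes, and a mutant that walks, feeds and grooms readily could be appreciably weaker yet still last one minute.

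Then the time is recorded, and everything beyond a minute becomes 60. Suppose wild types could hang for 180 seconds and mutants for 90. Endurance would be halved, but both would score 60. With nearly every score at the cap, the confidence interval would also be very narrow and would comfortably exclude a 20% reduction. Your rule would tell you to drop the endpoint, and 24 mice per group would offer no protection. I can't know that your animals will reach the cap, but I expect most to.

Could you simply raise it? At five minutes, 144 trials could take 12 hours before handling, some mice might still reach the limit, and long hangs increasingly reflect willingness to stay on. Measuring force directly avoids the ceiling, and at roughly five minutes of handling per mouse it takes about four hours.

I wouldn't run it as it stands. Borrow or buy a grip-strength meter and test the same 48 mice, with one blinded operator taking three rested, all-limb pulls at a consistent speed. Average the pulls for each mouse, and drop strength testing only if the interval excludes a 20% reduction in peak force.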